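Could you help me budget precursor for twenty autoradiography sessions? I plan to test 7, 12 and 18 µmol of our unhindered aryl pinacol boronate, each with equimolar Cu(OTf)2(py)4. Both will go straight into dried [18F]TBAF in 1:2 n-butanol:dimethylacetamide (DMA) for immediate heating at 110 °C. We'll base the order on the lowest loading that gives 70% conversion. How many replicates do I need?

Before counting runs, notice that you vary an amount while fixing a mixing sequence. If two components work better after time together, denying them that time can look like a shortage of the third, and replication only makes the wrong estimate more precise.

Your copper and fluoride get no such interval, in which they probably form a useful complex. Conversion at 7 µmol could be halved, leading you to order far too much boronate.

Build the curve with copper and fluoride pre-stirred. Add the copper in 100 µL of DMA to the fluoride in 200 µL of n-butanol, stir for 5 minutes at room temperature, then add boronate in 300 µL of DMA and heat. Since the evidence covers only one substrate, start with triplicates at 7 µmol with and without the stir. Then lower boronate and copper together while pre-stirred conversion stays above 70%.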